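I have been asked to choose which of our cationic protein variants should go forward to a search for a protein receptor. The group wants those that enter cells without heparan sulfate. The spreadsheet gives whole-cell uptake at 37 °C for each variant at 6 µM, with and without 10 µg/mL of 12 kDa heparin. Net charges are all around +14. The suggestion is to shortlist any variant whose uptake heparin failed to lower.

That is very little heparin for so much protein. Dividing 10 µg/mL by 12 kDa gives 0.83 µM chains, so R, the protein-to-chain ratio, is about seven. Each chain's capacity, n, is roughly its charge over the protein's, 55/14, or four.

With protein in excess, long chains can build aggregates that cells seem to endocytose readily, sometimes raising uptake severalfold. A variant that needs heparan sulfate could therefore land on my shortlist. Low doses can also inhibit, so I cannot correct the spreadsheet by arithmetic.

I will request a series for each variant at 0, 3, 10, 20, 60 and 150 µg/mL. Competition should be judged at R of n/3 or lower, which means about 55 µg/mL upward.

Wherever uptake rises, I want light scattering on the unspun mixture, a 4 °C repeat against protein alone at 4 °C, and a repeat with a 20-residue heparin fragment. Particles, inhibition in the cold and no boost from the fragment would point to aggregate endocytosis.

Only variants that resist excess heparin and still enter heparinase-treated cells will go forward.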